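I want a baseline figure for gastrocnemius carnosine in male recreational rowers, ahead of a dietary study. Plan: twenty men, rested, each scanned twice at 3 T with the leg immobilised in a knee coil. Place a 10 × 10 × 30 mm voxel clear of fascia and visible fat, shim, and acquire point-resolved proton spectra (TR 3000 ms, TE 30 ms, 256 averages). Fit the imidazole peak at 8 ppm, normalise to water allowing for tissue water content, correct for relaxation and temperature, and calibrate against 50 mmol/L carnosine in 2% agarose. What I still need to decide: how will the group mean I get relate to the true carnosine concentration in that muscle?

The 8 ppm peak comes from carnosine's imidazole C2 proton. Protein histidines carry the same ring, but to inflate the estimate they would have to give a narrow signal that survives a 30 ms echo. Muscle proteins are immobile or tumble slowly, so their signals mostly decay within a few milliseconds, leaving at most a broad baseline. Free histidine is mobile but roughly a tenth as abundant as carnosine or less. Water content, relaxation and temperature are already accounted for, and twenty men scanned twice will average down fitting noise.

My group mean should therefore be a good estimate of true gastrocnemius carnosine, within ordinary calibration error, and can serve as the baseline without a protein correction.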